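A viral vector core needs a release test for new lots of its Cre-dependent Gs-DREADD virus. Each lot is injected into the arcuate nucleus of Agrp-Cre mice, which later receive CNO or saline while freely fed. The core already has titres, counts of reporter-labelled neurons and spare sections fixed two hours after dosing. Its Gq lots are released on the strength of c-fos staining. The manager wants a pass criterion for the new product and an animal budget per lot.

Suppose a marker is visible in a fraction b of labelled cells at baseline, and activation makes a fraction r of the remainder positive. The expected difference is Δ = 100r(1 − b) percentage points.

The value of r depends on both marker and pathway. Gs raises cAMP, leading to CREB phosphorylation, but phosphorylated CREB (pCREB) does not guarantee Fos transcription. In AgRP neurons, r can be near zero for c-fos even with a Gs receptor capable of driving days of feeding. With Gq, c-fos responds and pCREB shows no detectable rise.

With n mice per group and between-mouse standard deviation σ, the difference has standard error σ√(2/n). Achieving 80% power at two-sided α = 0.05 requires Δ to span about 2.8 standard errors. Solving, with a small-sample correction, gives n ≈ 16(σ/Δ)² + 1.

As r approaches zero, n grows without limit, so a c-fos test could reject good lots. Instead, pass lots when CNO significantly increases the percentage of labelled cells containing pCREB, and budget from pilot pCREB values. Pilot c-fos alongside, since evidence across constructs and expression levels is sparse.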